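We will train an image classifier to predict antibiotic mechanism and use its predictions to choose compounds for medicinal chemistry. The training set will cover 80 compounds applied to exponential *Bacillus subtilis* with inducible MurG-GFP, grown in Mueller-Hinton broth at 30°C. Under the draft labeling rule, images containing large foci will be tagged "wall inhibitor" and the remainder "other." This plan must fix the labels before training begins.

**Labels.** We will replace the draft rule. Valinomycin produces large MurG foci, as vancomycin and nisin do, so the rule would teach the model to call an ionophore a wall inhibitor.

Each compound will instead be labeled from paired GFP-MreB frames, overlaid across a 30-second gap. Stationary MreB will mean stalled wall synthesis, and moving MreB will mean continuing synthesis. We will assess only unclustered, membrane-bound protein, leaving compounds unlabeled if none remains.

Depolarization will be a separate label, because nisin both depolarizes cells and stops MreB. It will require agreement between GFP-MinD and DiSC3(5), used at 1 µM in 1% DMSO.

**Features.** Small foci persist with valinomycin, vanish with vancomycin and give way to cytosolic signal with nisin, which may let MurG images classify other compounds. We will blind-score these references at 10 and 30 minutes, since valinomycin's small foci dwindle over time. CCCP will show whether a second depolarizer resembles valinomycin.

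**Decision.** Training will proceed only if the reference patterns separate. Otherwise, we will select compounds directly from the MreB and depolarization results.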